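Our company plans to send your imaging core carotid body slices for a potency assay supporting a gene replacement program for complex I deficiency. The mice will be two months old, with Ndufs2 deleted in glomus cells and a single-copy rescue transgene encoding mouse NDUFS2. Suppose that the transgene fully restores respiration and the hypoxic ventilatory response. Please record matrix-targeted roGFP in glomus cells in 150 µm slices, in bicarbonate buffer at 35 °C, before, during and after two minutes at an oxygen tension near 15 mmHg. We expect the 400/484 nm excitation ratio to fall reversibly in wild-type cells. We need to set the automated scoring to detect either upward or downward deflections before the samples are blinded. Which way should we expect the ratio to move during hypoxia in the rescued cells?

A fall in the 400/484 nm ratio means that roGFP has become more reduced. The straightforward prediction is that rescued cells will behave like wild type, provided the rescue restores the machinery that sets matrix redox state during hypoxia.

Could respiration and ventilation recover while that machinery remains different? This would be a concern with a bypass enzyme that oxidizes NADH without rebuilding complex I. Here, however, the transgene encodes the missing mouse subunit. NDUFS2 cannot support respiration on its own, so full recovery implies assembled complex I with its native flavin, quinone site and proton pumping.

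Could single-copy expression leave too little enzyme? Expression need not match the endogenous level, but full recovery of both respiration and the hypoxic ventilatory response argues against a substantial shortfall. A modest difference could alter the amplitude, but gives no reason for a reversal. The restored ventilatory response likewise argues against serious developmental damage or a large unrescued population of glomus cells.

Could hypoxia instead oxidize the probe? Oxidant signals can differ between mitochondrial compartments, and a rise would be plausible in the intermembrane space. This probe is in the matrix, where a fall is already expected in wild type, consistent with accumulating reducing equivalents and less oxygen available for superoxide formation. Slice thickness, temperature and buffer are common to both groups, and the roGFP ratio is largely insensitive to probe abundance and physiological pH changes, so none of these should reverse the sign in rescued cells alone.

The scoring should be set to detect downward deflections. The ratio in rescued cells is expected to fall during hypoxia and recover on reoxygenation. Given the stated wild-type response, confidence in that direction is high.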